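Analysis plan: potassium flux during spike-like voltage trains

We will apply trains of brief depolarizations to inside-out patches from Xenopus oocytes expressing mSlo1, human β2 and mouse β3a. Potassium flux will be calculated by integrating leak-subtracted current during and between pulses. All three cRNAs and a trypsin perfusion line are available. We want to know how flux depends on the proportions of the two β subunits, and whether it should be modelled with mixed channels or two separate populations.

Each patch current sums the activity of channels whose four β sites were filled from two competing supplies. Given alone in sufficient amounts, β3a occupies almost every site. With β2 present, it falls well below its share of the injection, because β2 is favoured about sixfold per unit of cRNA. Plotting flux against injected fraction would therefore attribute it to β3a subunits that are largely absent.

Why does β3a fall short? Its translation may be limited, or β2 may assemble with α more easily. Both remain possibilities, and the following procedure is the same under either.

**Injections.** β2 and α will be equal by weight. β3a will be supplied in 4-, 8-, 12- and 24-fold excess over β2, which gives clear slow tails. All groups, including controls with only one β subunit, will share cRNA stocks and an oocyte batch.

**Recordings.** Trains will be delivered first, while inactivation is intact. We will then apply trypsin and track the loss of inactivation against cumulative exposure until digestion is complete.

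**Fixed parameters.** The controls will supply the two digestion time constants, with β2 expected to be about seven times slower.

**Composition.** Because the bias remains with β3a in excess, every analysis will use the effective β2 fraction:

p = sQ2/(sQ2 + Q3)

Q2 and Q3 denote injected β2 and β3a, and s denotes the fitted β2 advantage. The correction is large. For s near six, a 1:8 injection gives a little over 40% β2, against a nominal 11%.

**Model comparison.** Random mixing will distribute subunits binomially over four sites. Segregation will assign a fraction p of channels entirely to β2 and the rest to β3a. Each model will be fitted simultaneously to all four digestion time courses with one s.

**Reporting.** We will normalize flux to the fully digested outward current and report it against 1 − p from the better-fitting model.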